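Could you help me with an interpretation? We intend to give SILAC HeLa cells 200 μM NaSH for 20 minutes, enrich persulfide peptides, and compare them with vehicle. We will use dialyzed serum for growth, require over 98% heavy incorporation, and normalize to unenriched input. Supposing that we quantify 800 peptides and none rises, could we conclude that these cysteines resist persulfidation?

Incomplete labeling is the usual suspect for distorted ratios, but your incorporation requirement covers that.

My concern is that you would be judging targets by a short, indirect challenge. When an agent needs another reaction before it can act, silence may only mean that the reaction barely happened. Sulfide needs an oxidation step to persulfidate reduced cysteines, so you could label perfectly susceptible sites resistant.

In HEK293 cells, a brief sulfide pulse can raise almost no sites while polysulfide raises most, probably in part for this reason. For HeLa that is only a suspicion. Findings vary between labs, with total signal rising in some cells after 1 to 24 hours, and the discrepancy is unexplained.

Please pilot your pulse beside vehicle and 200 μM Na₂S₄ for 30 minutes. If only polysulfide shifts the ratios, conclude that the sites are susceptible but your NaSH pulse induced nothing detectable. If neither does, examine the reagents, enrichment and normalization first.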